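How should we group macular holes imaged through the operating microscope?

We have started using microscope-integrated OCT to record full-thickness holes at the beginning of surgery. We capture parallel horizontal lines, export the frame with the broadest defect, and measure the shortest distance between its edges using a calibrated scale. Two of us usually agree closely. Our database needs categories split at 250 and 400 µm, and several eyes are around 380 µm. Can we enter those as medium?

Some of those are likely to be large. The minimum linear diameter is the narrowest gap within the hole's widest meridian. Holes are often oval, and only around one in four has its long axis near horizontal. Your frames can miss both that axis and the center, just as a tabletop raster can. Extra parallel lines help only with centering, and two graders can agree while sharing the same bias.

For future cases, proceed as follows.

1. Capture about 24 radial sections, manually centered on the hole. Keep the eye steady. If you need a clinic scanner for this pattern, give the other eye a fixation target.
2. Discard decentered captures, which can exaggerate ovality.
3. View the sections at 1:1 µm scale and pick the meridian where the hole is widest.
4. Measure the tightest gap there, parallel to the pigment epithelium and avoiding any operculum.
5. Divide the gap in the perpendicular section by that value. A ratio near one means the hole is round and direction hardly matters.

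For stored cases, regard each width as an approximate lower bound. Standard rasters run about 45 to 50 µm low, so a reading within about 40 µm under a cutoff more likely lies over it. Dense patterns probably lose less, and individual eyes can depart from the average by 60 µm or more. Enter the raw width, scan mode and probable category together.

That offset has a slim evidence base and may differ on your microscope. Image some eyes both ways, average radial minus horizontal, and see whether the difference changes with size. For precision, reread masked images weeks later, plot differences against means, and take twice the standard deviation of the differences.

Leave radial readings and demonstrably round holes uncorrected. Also use raw horizontal values where a protocol or comparison trial calls for them. Radial sizing has not been shown to predict surgical outcomes better.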